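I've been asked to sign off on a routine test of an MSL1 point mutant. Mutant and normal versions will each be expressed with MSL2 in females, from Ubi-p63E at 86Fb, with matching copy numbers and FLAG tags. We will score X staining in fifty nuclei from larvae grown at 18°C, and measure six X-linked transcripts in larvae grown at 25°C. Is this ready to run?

Each assay has its own control, but the interpretation will join two assays whose animals grew under different conditions. Whenever a condition changes along with the assay, it may also change the quantity of the molecule being tested. A partly defective molecule can then pass where it is plentiful and fail where it is scarcer.

Here the condition is temperature. MSL1 and MSL2 made from this promoter and site reach higher levels at 18°C than at 25°C, the reverse of what GAL4/UAS would suggest. Nobody knows why, and I can only suspect that our mutant does likewise. If so, the spreads could hide weak binding, and we would report a protein that finds the X normally but cannot activate it.

The plan needs two additions. First, I'll rear each genotype at both temperatures and blot the female larval tissues we assay for MSL1 and MSL2, including wild-type males and a twofold dilution series. I'll divide the loading-corrected signal at 18°C by that at 25°C, across independent rearings. A ratio near one would make dosage an unlikely explanation for any disagreement. Second, I'll measure the six transcripts in 18°C siblings of the spread larvae, so that binding and activation are judged at one temperature before we combine them.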